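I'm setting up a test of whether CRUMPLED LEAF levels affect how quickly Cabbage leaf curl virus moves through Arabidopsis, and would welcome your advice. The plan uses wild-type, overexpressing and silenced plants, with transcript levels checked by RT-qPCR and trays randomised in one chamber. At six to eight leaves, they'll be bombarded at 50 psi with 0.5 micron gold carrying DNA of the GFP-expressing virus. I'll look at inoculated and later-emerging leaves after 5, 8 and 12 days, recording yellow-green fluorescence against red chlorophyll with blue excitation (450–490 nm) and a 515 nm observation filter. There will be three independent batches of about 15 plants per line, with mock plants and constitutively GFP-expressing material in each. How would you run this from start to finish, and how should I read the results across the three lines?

Run it as planned: confirm transcript levels, bombard the lines in mixed order, image at fixed exposure, and score blind. Record inoculated-leaf foci and the first day each plant shows GFP in new leaves, then compare lines with batch as a block.

Earlier systemic GFP in overexpressors and later in silenced plants would suggest CRUMPLED LEAF promotes spread, whether through movement or replication. The reverse suggests restriction, and similar timing suggests no large effect.

Bombardment wounds can glow yellow-green, but that shouldn't mislead you. Your mocks show that background, wounds stay put while infection advances, and later-emerging leaves were never hit. Your constitutive GFP material shows what real signal looks like.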